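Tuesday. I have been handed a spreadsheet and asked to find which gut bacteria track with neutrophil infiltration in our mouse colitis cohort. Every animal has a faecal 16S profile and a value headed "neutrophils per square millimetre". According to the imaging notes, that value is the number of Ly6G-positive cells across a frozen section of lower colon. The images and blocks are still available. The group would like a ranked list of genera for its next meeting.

Before correlating anything, I need to know which cells are in that column. Distal colonocytes express Ly6G in healthy mice, while proximal ones barely do. A genus associated with intact epithelium could therefore rank as inflammatory. Even the position of the cut could shift an animal's value. I cannot subtract a healthy average, since ulceration and epithelial expansion differ between mice.

I will request sections at a matched distance from the anus, stained for neutrophil elastase, E-cadherin and DAPI. I will classify epithelium first and accept only elastase-positive, E-cadherin-negative cells, counting abscesses and intraepithelial neutrophils by hand. The denominator should become muscularis mucosae length, because oedema dilutes counts per area.

The size of this imaging error has not been established, so I should compare old and new counts myself. I also want to see lobed or ring-shaped nuclei and almost no neutrophils in healthy tissue.

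Then I can rank genera against the corrected values. For the meeting, I can offer a provisional ranking from Ly6G counts restricted to lamina propria and submucosa.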